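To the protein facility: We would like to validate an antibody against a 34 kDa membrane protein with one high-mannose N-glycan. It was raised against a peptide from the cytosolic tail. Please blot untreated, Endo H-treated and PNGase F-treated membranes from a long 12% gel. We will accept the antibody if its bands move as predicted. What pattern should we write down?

Reply: Losing the epitope on digestion is unlikely, since the cytosolic tail carries no N-glycan. Take more care over predicting the positions of two products of almost equal mass. Migration also reflects shape, charge and bound detergent, so such products need not line up.

Here, PNGase F removes the entire glycan, while Endo H leaves one GlcNAc of 203 Da. If you predict a single height for both, a slight mismatch could make you reject a good antibody.

In a membrane protein of this size, the Endo H product can run visibly above the PNGase F product, probably for reasons beyond mass, though the evidence comes from just one protein. Write down untreated highest, Endo H clearly lower, and PNGase F probably a little lower again. We will digest to completion and run the digests in adjacent lanes, loaded to give thin bands of similar intensity. A repeatable step would show that our gel separates the one-sugar form from the sugar-free form. If there is none, accept level bands, provided that both fall below the untreated one.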